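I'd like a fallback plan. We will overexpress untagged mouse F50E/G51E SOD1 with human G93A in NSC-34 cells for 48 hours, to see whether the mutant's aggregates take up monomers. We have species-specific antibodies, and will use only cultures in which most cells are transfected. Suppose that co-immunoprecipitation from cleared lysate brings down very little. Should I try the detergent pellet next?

Poor transfection would be most people's first suspect, but your selection of cultures excludes it. Moving to the pellet, though, replaces evidence of binding with evidence that two things sink. An engineered subunit may sink for reasons of its own, and the centrifuge pools separate deposits as readily as mixed ones. Your mouse monomer could thus turn a weak result into a convincing false positive.

In HEK293FT cells, untagged F50E/G51E, mouse or human, becomes about as insoluble as the ALS mutant A4V within 48 hours of overexpression, although the purified human monomer is close to native. Reduced stability without dimerization probably contributes. Imaging is no shortcut: human monomer fusions look misleadingly soluble, while mouse ones form inclusions of their own.

For NSC-34 this remains a suspicion, so make your next experiment the mouse monomer without G93A. Keep the expression level, harvest time and detergent as planned, include wild-type and A4V standards, and calculate pellet signal over supernatant signal. A value near wild type would justify the pellet readout. If it is high, compare values with and without G93A at 24 and 48 hours, and report differences only as effects on solubility.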